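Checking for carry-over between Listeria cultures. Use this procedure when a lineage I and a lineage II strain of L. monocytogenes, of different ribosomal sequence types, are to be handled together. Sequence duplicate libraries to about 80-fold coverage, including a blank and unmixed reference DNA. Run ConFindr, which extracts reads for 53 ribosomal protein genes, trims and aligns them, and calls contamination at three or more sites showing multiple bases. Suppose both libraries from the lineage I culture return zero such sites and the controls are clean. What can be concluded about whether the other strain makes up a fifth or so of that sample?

ConFindr detects a second strain through positions where its ribosomal protein genes differ from those of the main strain. Detection therefore needs both enough differences and enough reads carrying them. These genes are conserved, and two closely related ribosomal sequence types can differ at only one or two positions, which would fall below the cutoff. Lineages I and II, however, are deeply separated. Across roughly 20 kb of sequence, they can be expected to differ at dozens of positions or more, comfortably above the three required.

At 80-fold coverage, a strain making up a fifth of the sample would contribute about 16 reads at each of those positions. Sampling variation or trimming might lose an occasional site, but would not erase all of them in two libraries.

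Zero sites in both libraries, with clean controls, therefore rules out the lineage II strain as a fifth or so of the sample. Record the culture as negative for carry-over at that level. Trace amounts, around a few percent or less, are not excluded.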